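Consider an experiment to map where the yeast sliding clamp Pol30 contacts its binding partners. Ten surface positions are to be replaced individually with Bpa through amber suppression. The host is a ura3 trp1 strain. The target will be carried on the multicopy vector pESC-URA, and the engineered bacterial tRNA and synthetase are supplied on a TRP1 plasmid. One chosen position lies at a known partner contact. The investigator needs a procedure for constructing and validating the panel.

The natural first move is to clone the target into the stock vector and leave its marker untouched. In this experiment, that is the correct choice.

Backbone repair becomes relevant when a LEU2 marker fragment includes the adjacent leucine tRNA gene. In pESC-LEU, that gene starts 463 nucleotides upstream of the LEU2 start codon and is reported, on qualitative evidence, to diminish Bpa incorporation greatly. It is inactivated by deleting its HpaI–SfoI segment. Here the plasmids are selected through URA3 and TRP1. Neither carries the LEU2 fragment that brings in the extra gene, so construction can begin directly.

Replace the galactose promoters of pESC-URA with POL30 driven by its own promoter. Fuse a triple FLAG tag to the C terminus for sensitive detection, and terminate the fusion with a non-amber stop codon so that the engineered tRNA does not extend it. Introduce one amber codon into each construct by site-directed mutagenesis. The unmodified parent provides a control.

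Validate a small subset, including the known contact, before completing all ten. Grow transformants in medium lacking uracil and tryptophan, both without Bpa and with a starting concentration of 0.5 mM. Compare the amounts of full-length Pol30 by immunoblotting. Production should depend largely on Bpa, and a substantial band in its absence indicates background readthrough. Because readthrough can supply working protein, rescue of a pol30 mutant does not by itself demonstrate incorporation.

Next, expose the cells to 365 nm light on ice. A suitable dose is about 54 kJ per square meter over 15 minutes. The known contact should yield a slower-migrating species only in the sample that received both Bpa and irradiation. When this control succeeds, build and test the remaining variants. Bpa reacts within only about 3 angstroms, so a negative position does not exclude a partner bound nearby.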